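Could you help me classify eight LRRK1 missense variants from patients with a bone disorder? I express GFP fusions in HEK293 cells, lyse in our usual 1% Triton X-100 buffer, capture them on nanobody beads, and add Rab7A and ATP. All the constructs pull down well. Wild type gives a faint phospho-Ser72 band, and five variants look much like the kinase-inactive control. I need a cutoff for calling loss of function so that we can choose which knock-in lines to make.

Repeat the pull-downs from fresh cells lysed in 0.3% (w/v) CHAPS before setting a cutoff. LRRK1 isolated from Triton has low activity even when plenty of protein is recovered. With wild type barely above background, a partly active variant can look dead. CHAPS keeps activity closer to that of recombinant enzyme, as does the more expensive 1% digitonin.

Incubate 1 mg of lysate with 10 µL of beads for two hours in the cold, and use Triton-free washes. Assay with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Evidence for the detergent effect is limited, so include wild type lysed in Triton and a recombinant LRRK1 benchmark to see its size in your hands.

Calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal, subtract the kinase-inactive background, and express each variant relative to wild type in CHAPS. Base your cutoff on the scatter among independent transfections.

When you later blot cellular phospho-Rab7A in the knock-in lines, return to Triton, because CHAPS extracts only about half as much Rab7A.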